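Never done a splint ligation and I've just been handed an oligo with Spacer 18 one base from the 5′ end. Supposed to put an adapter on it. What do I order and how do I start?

Order an adapter, a few splints, concentrated T4 DNA ligase and T4 polynucleotide kinase, assuming your oligo is DNA. First ask whether it can be remade with ten or more bases before the spacer, because a lone base ligates slowly, especially A or T. If it can't, I'd proceed this way.

1. Check the specification sheet for a 5′ phosphate. If there is none, treat with kinase in ligase buffer for 30 minutes at 37°C, heat for 20 minutes at 65°C, then desalt to remove ATP. Kinase may struggle beside the spacer, so a synthetic phosphate is safer.
2. Order the adapter with a free 3′ hydroxyl, ideally with 5′ fluorescein for easy detection.
3. Design splints complementary to the adapter's last 15 bases, your lone base and the 15 bases after the spacer. Put two Ts opposite the spacer to match its span, with three and four as backups. Avoid runs of A, which stack and can hold the junction out of reach. Get a spacer-free phosphorylated control oligo that matches one splint.
4. Mix 20 pmol oligo, 30 pmol splint and 40 pmol adapter in buffer containing 50 mM NaCl. Heat to 90°C and cool slowly.
5. Add ATP-free ligase buffer, ATP to 30 µM and about 25 pmol ligase (ask the supplier for its molarity), making 20 µL. The usual 1 mM ATP can stall this joint at the adenylated intermediate. Incubate at 20°C, sampling at two hours and overnight.
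6. Run 15% urea PAGE beside a no-ligase sample and look for a slower band.

If only the control works, suspect the phosphate, then try more ligase. If both fail, check splint orientation and use fresh buffer.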